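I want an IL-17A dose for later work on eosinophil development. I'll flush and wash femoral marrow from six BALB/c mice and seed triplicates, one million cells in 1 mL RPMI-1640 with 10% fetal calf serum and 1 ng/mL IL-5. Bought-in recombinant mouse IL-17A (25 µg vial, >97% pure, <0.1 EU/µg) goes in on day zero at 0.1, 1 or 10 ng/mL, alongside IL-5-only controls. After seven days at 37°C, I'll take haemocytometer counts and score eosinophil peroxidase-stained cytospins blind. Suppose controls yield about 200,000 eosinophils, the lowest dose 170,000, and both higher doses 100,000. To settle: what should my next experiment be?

Your counts would mean about 15% suppression at 0.1 ng/mL and 50% at both 1 and 10 ng/mL. That looks like a saturating response, with a half-maximal dose of very roughly 0.2 ng/mL, although the small drop at the lowest dose could be counting noise.

Endotoxin is worth considering because marrow responds to it. However, your top dose brings in less than 0.001 EU/mL, roughly 0.1 pg/mL, and the effect is already complete at a tenth of that. This is far too little to plausibly halve the yield.

I also wondered whether the plateau could be a floor of eosinophils carried over from the marrow. You will seed roughly 20,000 to 50,000, so even perfect survival would not account for 100,000, and your controls show clear net production. Because you combine total counts with the peroxidase-positive fraction, extra neutrophils would not create an apparent fall simply by dilution, provided you use the usual cyanide-resistant stain to exclude their myeloperoxidase.

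I would take 1 ng/mL as the working dose, since it is the lowest tested that gives the full effect, and move on to asking when it acts. Using the same cultures, paired within each mouse, add IL-17A on day 0, 2 or 4 alongside IL-5-only controls, and count immature and mature eosinophils on days 4 and 7. Include a day-zero arm with an IL-17RA-blocking antibody and its isotype control, where I would expect blockade to restore about 200,000 eosinophils. Suppression only with early addition would point towards progenitors or a need for prolonged exposure, whereas suppression after late addition would suggest an effect on maturing cells or their survival. You don't need another broad titration first.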